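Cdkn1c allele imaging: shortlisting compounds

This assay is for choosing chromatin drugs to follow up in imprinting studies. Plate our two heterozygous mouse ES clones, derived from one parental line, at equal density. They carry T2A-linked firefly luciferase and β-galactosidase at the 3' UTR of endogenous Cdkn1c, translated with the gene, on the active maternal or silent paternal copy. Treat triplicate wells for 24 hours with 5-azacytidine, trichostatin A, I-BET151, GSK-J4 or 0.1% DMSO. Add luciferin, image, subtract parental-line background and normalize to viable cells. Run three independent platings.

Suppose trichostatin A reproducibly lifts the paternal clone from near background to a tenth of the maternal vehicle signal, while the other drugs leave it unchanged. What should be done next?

Each allele is read in a different clone, so the figure of one tenth includes any clonal difference in Cdkn1c expression. That would matter if we needed an exact allelic ratio. The hit, however, rests on the paternal clone rising above its own vehicle wells across three platings. Even a twofold difference between these sister clones would only move the estimate to roughly 5 to 20% of maternal output, and we would choose the same drug. Because luciferase is translated with the endogenous gene, the reasonable reading is partial derepression of paternal Cdkn1c.

Take trichostatin A forward. Run a dose series and time course in both clones, with viability alongside, to find the lowest exposure that gives a clear paternal signal. The treated maternal wells will show how much the active copy also responds. At the chosen dose, confirm the rise by RT-qPCR for the reporter-tagged transcript, and test an unrelated HDAC inhibitor, such as entinostat, to help establish which enzymes are involved.

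Then wash the drug out and follow the signal over several divisions, measuring histone acetylation at the Cdkn1c promoter, KvDMR1 methylation and Kcnq1ot1 expression. A signal that fades would indicate temporary relief of silencing, while one that persists would suggest a heritable change.

Record the other three drugs as inactive at the tested doses over 24 hours. Trichostatin A is the compound to shortlist.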